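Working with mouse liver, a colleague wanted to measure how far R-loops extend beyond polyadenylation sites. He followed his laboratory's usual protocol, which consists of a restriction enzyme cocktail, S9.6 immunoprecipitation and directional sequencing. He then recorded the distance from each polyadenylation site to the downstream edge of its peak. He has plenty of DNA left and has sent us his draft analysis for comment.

Replace the restriction cocktail with mung bean nuclease, starting at 5 U in 100 µl and leaving the reaction at 37 °C overnight. The distances in the draft largely reflect where restriction sites happen to lie. This nuclease responds to structure instead: it eliminates the displaced DNA and cuts where hybrid meets duplex, yet the hybrid stays mostly whole. Do not accept S1 as a substitute, because it tends to yield shifted endpoints and poorer strand-resolved maps.

The dose comes from TaKaRa enzyme acting on Arabidopsis DNA, so check that it suits your preparation. For another supplier or DNA load, try amounts on either side of 5 U and keep the one that tightens edges while retaining known peaks.

Next, clean up with phenol-chloroform, sonicate to approximately 250 bp, immunoprecipitate, and build a single-stranded DNA library. Measure to positions where many reads begin. Run a restriction library alongside, expecting the same loci and strands, and include an RNase H control, which should lose its signal. Report each distance as an average across liver cells.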